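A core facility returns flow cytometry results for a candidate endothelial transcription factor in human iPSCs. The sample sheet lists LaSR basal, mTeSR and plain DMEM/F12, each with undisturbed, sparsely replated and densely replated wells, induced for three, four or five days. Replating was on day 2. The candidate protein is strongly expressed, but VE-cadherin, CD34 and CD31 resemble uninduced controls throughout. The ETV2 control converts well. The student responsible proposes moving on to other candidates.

Set the candidate aside, as the student proposes.

**Question 1. When would a low score be poor grounds for that decision?**

It would be poor grounds if the cells had never been passaged or had seen only one induction medium. SOX17 can appear almost inactive until it is replated sparsely on day 2, and ETV2 can convert about three times as many cells, proportionally, in plain DMEM/F12 as in LaSR basal.

**Question 2. Why can this negative result be taken at face value?**

The sample sheet already covers all three media with and without replating, at different densities and induction lengths. The low score therefore does not rest on a single unfavorable setup. The protein was made, and the ETV2 control shows that the assay detects conversion.

**Question 3. What should the student record and do next?**

The student should record that the factor, although expressed, induced none of the three markers in this line under the listed conditions. That claim does not extend to every line or factor combination. Work on the other candidates can begin without another optimization round.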